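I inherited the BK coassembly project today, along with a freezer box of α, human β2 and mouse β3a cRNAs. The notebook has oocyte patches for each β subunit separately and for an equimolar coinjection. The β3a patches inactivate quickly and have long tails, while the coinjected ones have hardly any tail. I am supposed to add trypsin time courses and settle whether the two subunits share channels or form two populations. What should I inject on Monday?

That missing tail is what this pair normally gives at equal doses. I cannot blame β2 for reaching the pore first, since mouse β3a inactivates two to three times faster. Nor do healthy β3a controls tell me how well it competes. Remaking the RNA is unlikely to help, so I need much more β3a.

I will hold β2 level with α and add 4, 8, 12 and 24 times as much β3a, using one oocyte batch and stocks prepared side by side. Even then, pipetted proportions cannot go straight into my models. My β2 fraction will be p = sQ2/(sQ2 + Q3), with Q denoting injected amounts. If the advantage s is about four, my 1:4 group is the balanced one.

Single-β digestions will give me τ2 and τ3, and hence the surviving domain fractions a = exp(−t/τ2) and b = exp(−t/τ3). I will fit steady current, normalized to complete digestion, to [1 − pa − (1 − p)b]^4 for shared channels and p(1 − a)^4 + (1 − p)(1 − b)^4 for separate populations. Each model gets a single free s for the entire series. If each ratio demands its own, I should distrust that model.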